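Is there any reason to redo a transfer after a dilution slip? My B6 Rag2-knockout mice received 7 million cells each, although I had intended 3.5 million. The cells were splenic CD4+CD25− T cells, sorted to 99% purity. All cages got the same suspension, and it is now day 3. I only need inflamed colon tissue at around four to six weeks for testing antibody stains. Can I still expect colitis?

Yes, you can carry on as planned. A higher dose can prevent colitis when the graft is a mixture such as CD25-depleted whole spleen, where a large conventional CD4 pool, B cells and leftover Foxp3+ cells jointly restore regulation. You sorted CD4 cells to 99% purity, and Rag2-knockout hosts make no B cells, so that combination is absent. Purified CD4 cells still cause disease at 6 to 10 million. Record the actual dose, keep your normal weighing schedule and humane endpoints, and confirm inflammation in sections as usual.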